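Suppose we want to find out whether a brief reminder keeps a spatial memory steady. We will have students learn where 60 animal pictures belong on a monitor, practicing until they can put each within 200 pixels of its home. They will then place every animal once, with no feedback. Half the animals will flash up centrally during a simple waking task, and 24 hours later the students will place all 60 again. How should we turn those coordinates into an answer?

Your first thought is probably to measure how far each animal lands from its home. But after training like this, people go back to their own slightly wrong answers. Expect about three in four of tomorrow's placements to be nearer the student's baseline answer than the true spot.

Can't we just subtract baseline error? Picture a circle around the true spot, passing through the baseline answer. One student returns to exactly that answer, while another lands on the far side of the circle. Both get a change in error of zero. We have thrown away direction, and with it the steadiness we wanted to measure.

So here is the procedure. First, before comparing conditions, write down that your primary score is drift, the distance between a student's two placements of the same animal. This is the choice that matters most.

Second, set aside wild baseline guesses by a rule fixed in advance, since a guess gives you nothing meaningful to measure from.

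Third, divide each student's remaining animals into cued and uncued sets with matching baseline error.

Fourth, take the delayed placement (x₂, y₂) and the baseline placement (x₁, y₁), and calculate drift as √[(x₂ − x₁)² + (y₂ − y₁)²].

Fifth, calculate error with the same formula, putting the true location in place of the baseline one.

Finally, average each score by student and condition, compare cued with uncued within students, and report both results. You need both because a memory can be steady and wrong. Brief visual cues given while people are awake can lower drift with no detectable fall in error, though that doesn't establish drift as the more sensitive score in general.

Why do people return to their misplacements? Perhaps training stores a slightly wrong spot, or perhaps they learn their own test answer. Neither idea has been tested, so low drift doesn't prove that the original learning survived. If your cued animals drift less, conclude that the reminder stabilized the answers given at baseline.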